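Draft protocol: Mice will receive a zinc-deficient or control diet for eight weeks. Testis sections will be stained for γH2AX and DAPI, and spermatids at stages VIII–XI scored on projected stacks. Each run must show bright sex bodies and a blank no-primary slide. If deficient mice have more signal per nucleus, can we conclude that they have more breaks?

Comments: Projection merges the measured object with whatever rests on it, so a change in a labelled covering can imitate a change beneath. Here a diet that altered acrosome shape could appear to damage DNA.

That conclusion must wait, because anti-γH2AX may cross-react with acrosomes, and both controls would pass if it did. The possibility is unverified, and findings differ among labs.

1. Co-stain with peanut agglutinin at about 5 µg/mL.
2. Check each stage for overlap in individual confocal planes about 0.3 µm apart.
3. Only where overlap occurs, exclude the acrosome and a margin for measured blur. A difference that then vanishes may be acrosomal.
4. Compare matched steps, since elongating spermatids normally contain γH2AX.
5. Confirm any remaining difference with an independent γH2AX antibody and TUNEL.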